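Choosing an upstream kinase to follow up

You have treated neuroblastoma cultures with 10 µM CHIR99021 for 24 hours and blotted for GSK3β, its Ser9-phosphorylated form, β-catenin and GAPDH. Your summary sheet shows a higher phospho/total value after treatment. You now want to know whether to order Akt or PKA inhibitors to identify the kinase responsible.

Before ordering either, check that phosphorylated protein increased. Besides inhibiting GSK3β, CHIR99021 can reduce its abundance, including in SH-SY5Y cells on this schedule, and that alone can inflate the ratio. Divide the phospho and total bands separately by GAPDH, then by their normalized vehicle values, across independent cultures. If phospho holds steady while total drops, the ratio does not establish that an upstream kinase was activated. If phospho itself rises reproducibly, follow-up is better justified. Lower total GSK3β is no reason to reject cultures with increased β-catenin and even loading.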